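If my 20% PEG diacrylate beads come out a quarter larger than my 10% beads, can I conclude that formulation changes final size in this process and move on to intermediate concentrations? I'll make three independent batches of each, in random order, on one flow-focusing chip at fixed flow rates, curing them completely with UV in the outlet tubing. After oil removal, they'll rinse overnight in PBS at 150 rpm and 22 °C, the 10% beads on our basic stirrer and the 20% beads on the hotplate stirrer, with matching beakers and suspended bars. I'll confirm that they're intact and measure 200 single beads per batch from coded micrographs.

A quarter more in diameter is nearly twice the volume, so any rival explanation has to produce a substantial change. Drift in the chip or pumps is a poor candidate, because independent batches made in random order would show it mainly as scatter within each formulation. Complete curing removes unfinished polymerisation as an explanation, and coded images of intact, single beads guard against biased measurement, fragments and clumps. The batches are your true replicates, and three of each can support a difference that is large relative to their spread.

The one thing that follows formulation throughout is the stirrer. Two models could differ in the heat they pass to the beaker or in their actual speed. However, both rinses are at 22 °C, and even a degree or two of stray warmth would alter PEG swelling only slightly in PBS near room temperature. Matching beakers and bars at 150 rpm give similar mild flows, and suspended bars cannot grind beads against the glass. Stirring can set the size of liquid droplets, but these are covalent networks before they reach the beaker. Small differences in mixing might change how quickly they swell, yet beads of this scale should equilibrate well within a night. Swapping stirrers would therefore test nothing capable of explaining your result.

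Concentration could act at more than one stage. It changes the viscosity of the dispersed phase, which can alter the droplet formed at the junction, and it changes the network, which affects shrinkage during curing and swelling afterwards. Your measurements will not separate those contributions. All of them are consequences of formulation, though, and your claim concerns only final size in this process. They need not combine linearly, which makes the concentrations in between worth measuring.

If the difference appears consistently across the batches, you can conclude that formulation changes final bead size under these conditions. Run the comparison as planned and move on to the intermediate concentrations.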